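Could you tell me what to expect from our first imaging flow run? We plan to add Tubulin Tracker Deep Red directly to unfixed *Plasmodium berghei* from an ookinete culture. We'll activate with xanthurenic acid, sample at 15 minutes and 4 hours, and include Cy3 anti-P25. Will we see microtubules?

You should. Whenever a probe has to enter intact cells, I ask whether any could keep it out and so look empty. A supposedly permeant reagent, for instance, can miss a transporter's inward-facing cysteine until detergent opens the membrane. In your parasite, that can happen with 24-hour ookinetes, which may need 2 minutes in 250 µg/mL lysophosphatidylcholine before even some will label. Reports conflict, so check that if you ever work on that stage.

Your last sample, though, is at 4 hours, when the dye still gets in. Stain directly at 1:2000 for 45 minutes at room temperature. Expect labeled activating males and male gametes early, and a discrete focus in P25-positive females or zygotes at 4 hours.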